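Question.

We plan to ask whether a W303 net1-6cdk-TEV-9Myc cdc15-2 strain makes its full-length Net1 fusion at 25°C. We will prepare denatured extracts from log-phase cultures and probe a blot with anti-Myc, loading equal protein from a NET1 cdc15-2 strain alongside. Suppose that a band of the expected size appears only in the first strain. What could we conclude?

Model answer. A labelled mutant calls for care whenever it substitutes for an unlabelled one, because labels can change molecular behaviour. A dye, for instance, can inexplicably make a soluble peptide insoluble. In growth tests, this tagged allele reportedly enhances cdc15-2 whereas the untagged allele suppresses it, for reasons still unknown.

Here, however, nothing is being substituted. The fusion itself is the subject, and detecting it on a blot is the standard use of an epitope. The comparison lane addresses antibody cross-reaction, and the band's size argues against a substantial truncation.

We can accept the ordinary reading, with no new strain: these cells make the full-length fusion at 25°C.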